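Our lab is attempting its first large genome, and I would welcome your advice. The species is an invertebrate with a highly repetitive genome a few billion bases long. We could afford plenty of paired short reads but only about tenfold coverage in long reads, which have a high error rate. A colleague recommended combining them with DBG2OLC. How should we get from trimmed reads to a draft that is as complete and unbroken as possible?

The usual approach is to assemble the short reads and hand over all the resulting contigs, but that can cost you both completeness and continuity. DBG2OLC treats contigs as landmarks shared by overlapping long reads. High-depth contigs tend to represent many repeat copies and point to several places at once. Low-depth ones are often mistakes, and the smallest identify very little. I suggest the following.

1. Generate contigs without scaffolding, for instance in SparseAssembler, and collect their lengths and depths.

2. Draw a depth-versus-length plot. The band containing most long contigs represents single-copy sequence. Trust it over your purchased coverage, because trimming and k-mer counting both lower reported depth.

3. Select contigs in that band that are longer than about 300 bp. Begin with 50% to 150% of the central depth and refine by eye. Try a lower bound as well if heterozygosity or a single-copy sex chromosome could produce real half-depth contigs. This selection is the key step, so do not relax it just because only a minority of contigs survive. Rejected sequence can still be assembled from the long reads.

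4. Give DBG2OLC the selection and all long reads of at least 1 kb. Start with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, which already allows for shallow coverage.

5. Run the same command on the complete contig set. Experience with this selection is too limited to promise a particular gain or better structural accuracy.

6. Explore other thresholds and settings, judging total length and N50 jointly. Each new contig set requires `LD 0` to recompute the compressed reads.

7. Carry the winning run's contigs into consensus, and polish with your short reads.

8. Look for misjoins and duplication by running BUSCO and remapping the short reads. Most should pair properly, with one peak each for depth and insert size.

Even a draft with good gene recovery will probably lack much of the repetitive sequence.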